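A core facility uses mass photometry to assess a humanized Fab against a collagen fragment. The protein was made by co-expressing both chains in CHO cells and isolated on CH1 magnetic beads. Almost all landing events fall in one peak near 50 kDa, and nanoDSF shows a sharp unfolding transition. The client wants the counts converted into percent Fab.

Reporting the peak's share as Fab purity would count any Fd (VH-CH1) homodimer as product. Some humanized heavy chains bypass BiP retention by pairing together, even when light chain is expressed. The resulting disulfide-linked dimer binds these beads and unfolds much like Fab.

Optical contrast scales with particle mass, and both species weigh about 50 kDa. If a fraction x of N particles is homodimer, the peak holds N(1−x) + Nx = N events. Since x cancels, longer counting cannot reveal it.

Now count chains. Those particles contain N(1+x) Fd chains and N(1−x) light chains. Their ratio is R = (1+x)/(1−x), which gives x = (R−1)/(R+1).

Measure R by reducing the sample and separating the chains with calibrated molar detection. The derivation assumes just two species, so also run intact LC-MS on unreduced material. Look for Fd–light, Fd–Fd and light–light at their summed chain masses, corrected for modifications and minus 2 Da per disulfide. Without these measurements, the peak could represent Fab, homodimer or both.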